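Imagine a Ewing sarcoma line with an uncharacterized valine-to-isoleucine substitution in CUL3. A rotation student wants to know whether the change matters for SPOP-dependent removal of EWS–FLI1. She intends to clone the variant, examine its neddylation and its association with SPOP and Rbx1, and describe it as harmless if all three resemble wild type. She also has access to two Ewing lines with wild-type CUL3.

**1. Would three normal results justify her description?**

No. They would show that the ligase is built and neddylated, leaving its work on the substrate unmeasured. Another mild CUL3 change, E358Q, passes the same tests in cultured cells and still fails to bring EWS–FLI1 down. SPOP also holds less EWS–FLI1 in its presence. That weaker hold might explain the failure, though poor ubiquitin transfer might instead. Her variant could behave either way, so it needs its own test.

**2. What should she add, and which result matters most?**

The EWS–FLI1 level matters most, since trouble with either capture or transfer shows up there. She should transfect cells with empty vector or with a series of matched, nonsaturating amounts of each CUL3, leave out proteasome inhibitor, and blot for EWS–FLI1. Wild type has to produce a clear drop. If it does not, she must rework the conditions before interpreting the variant.

She should also compare how much EWS–FLI1 comes down with SPOP under each cullin. Substrate input must be equal, because a larger pool can make poor binding look adequate. A normal pulldown alone would not establish harmlessness.

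**3. How can the three lines help, and what should she conclude?**

For supporting evidence, she can knock down CUL3 and SPOP one at a time in each line and confirm every knockdown. This is worth doing, although it has not been ranked against other approaches. If EWS–FLI1 climbs only in the wild-type lines, the carrier's pathway appears impaired, but other differences between the lines could be responsible. If it climbs in all three, residual activity or a normal allele could still be hiding a defect.

Her verdict should follow the dose series. If the variant tracks wild type throughout, she should call it functional for EWS–FLI1 in those conditions. If it repeatedly produces a smaller drop, she should withhold the word "harmless" and measure half-life to confirm slower turnover.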